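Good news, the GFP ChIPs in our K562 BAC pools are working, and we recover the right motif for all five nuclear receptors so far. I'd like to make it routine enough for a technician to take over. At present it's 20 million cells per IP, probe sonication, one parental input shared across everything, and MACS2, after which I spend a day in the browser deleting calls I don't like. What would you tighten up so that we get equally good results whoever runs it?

I'd replace the day in the browser with fixed filters first, then standardise sonication, since those two steps depend most on the operator.

1. Run duplicate anti-GFP IPs on parental K562. These reveal antibody and open chromatin artefacts that input misses, probably including many of the calls you delete.

2. Script the analysis. Remove duplicates and reads below MAPQ 30, run MACS2 at p = 0.01, and keep peaks passing IDR at 0.05 across two independent cultures. Exclude the ENCODE blacklist and each BAC's full genomic span, and flag peaks less than twofold above the mock. Reads from the extra BAC copies map to the native locus and its neighbours, and can give false peaks that pass IDR. Log the calls in that span, and restore one only on independent evidence, such as a strong motif at a distinct summit (a half-site is too common to count). Tune this against your five curated lists, then freeze it.

3. Standardise the cells. Keep 20 million per IP, harvest at 0.5 to 0.8 million per ml, and fix in fresh 1% formaldehyde for 10 minutes at room temperature before quenching with 125 mM glycine. Check GFP by flow and limit passages, because pools drift. For nuclear receptors, also hold the serum lot and any ligand treatment constant.

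4. Move to a Covaris or Bioruptor if you can. Otherwise, specify the tube, volume, amplitude, pulses and cooling, and clamp the probe at a fixed depth. Require mostly 200 to 500 bp fragments before the IP.

5. Save 1 to 2% input from every preparation and sequence at least one per pool, since parental input misses differences in copy number and shearing. Keep the BAC filter even with matched input. Sharing input is reasonable for initial screens.

6. Reserve one antibody lot, fix the antibody and bead amounts at what works now, and freeze a large batch of fixed pellets from your best pool as a positive control for every run.

7. Write down pass criteria. I'd start with tenfold qPCR enrichment at a known site, 20 million usable reads, at least 1% of reads in peaks, and a motif centred on the summits.

For the handover, have the technician process split pellets alongside you. If your results agree as well as your own replicates do, you need only review the failures.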